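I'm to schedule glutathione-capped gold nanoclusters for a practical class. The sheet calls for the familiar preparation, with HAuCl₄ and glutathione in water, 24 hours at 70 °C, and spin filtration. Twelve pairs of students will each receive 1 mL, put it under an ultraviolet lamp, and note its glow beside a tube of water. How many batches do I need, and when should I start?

Before fixing dates, I should ask whether this inherited method was meant for the property we'll be observing. A recipe can disappoint when put to a new purpose, because nobody chose its conditions for that purpose. This one runs at about pH 2, and for peroxidase-like activity with TMB it yields clusters roughly 30 times slower than growth at pH 10 does.

But my students won't be catalysing anything. They only need to see luminescence, which is exactly what the unadjusted recipe is established to give.

One 20 mL batch covers twelve tubes with some to spare. I'll start heating two days before the class, purify the next day, restore the volume and dispense it, following the sheet at its natural pH.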